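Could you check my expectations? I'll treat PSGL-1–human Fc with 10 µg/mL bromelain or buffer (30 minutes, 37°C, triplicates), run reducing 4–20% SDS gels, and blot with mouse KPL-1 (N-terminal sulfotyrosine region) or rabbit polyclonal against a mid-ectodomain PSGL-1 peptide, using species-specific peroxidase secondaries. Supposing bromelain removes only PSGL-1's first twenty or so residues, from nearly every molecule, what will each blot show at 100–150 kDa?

The obvious expectation is that the two blots will diverge. KPL-1 recognizes the sulfotyrosine region within the first twenty or so residues of mature PSGL-1, so removing that stretch removes its epitope. The polyclonal recognizes a sequence much farther along, which stays attached to the rest of the ectodomain and the Fc.

What could undo that? My main question is whether the clipped protein would leave the 100–150 kDa window, making both blots go blank there. Twenty residues amount to roughly 2–3 kDa, perhaps a few more with the attached glycan and sulfates. That is only a few percent of the reduced fusion chain's apparent mass, and this heavily glycosylated protein already runs as a broad band. Losing an acidic tip could alter mobility a little more or less than its mass predicts, but on a 4–20% gel I would expect a slight shift at most. A large drop would require additional cuts in the stalk or Fc hinge, which your supposition excludes.

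Could the retained human Fc keep a band visible on the KPL-1 blot? That would require the anti-mouse secondary to bind human IgG appreciably, which is unlikely with species-specific secondaries. The released peptide won't contribute either, since it will run near the dye front or be lost.

So the straightforward reading holds. With KPL-1, the buffer lanes should show a strong band at 100–150 kDa, while the bromelain lanes show little or nothing, with any faint remnant reflecting uncut molecules. With the polyclonal, both sets of lanes should show a band of similar intensity at nearly the same position, perhaps marginally shifted after bromelain. Together, the blots would show loss of the N-terminal epitope from a protein that remains largely intact.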